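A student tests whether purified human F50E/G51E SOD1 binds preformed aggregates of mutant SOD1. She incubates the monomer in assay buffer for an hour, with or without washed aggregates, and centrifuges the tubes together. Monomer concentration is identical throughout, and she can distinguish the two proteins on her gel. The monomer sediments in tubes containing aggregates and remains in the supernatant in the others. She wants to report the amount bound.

Question 1. When does finding this monomer in a pellet fail to demonstrate recruitment?

It fails when the monomer sediments independently. After 48 hours of overexpression in HEK293FT cells, untagged F50E/G51E is about as detergent-insoluble as the disease mutant A4V. The soluble appearance of its human fluorescent fusions makes that background easy to overlook.

Question 2. Does that difficulty affect her experiment?

It does not. She uses purified protein, which folds almost normally, and her tubes without aggregates show that it remains soluble at the same concentration through the same incubation and spin. Its sedimentation depends on the added material, so the usual co-sedimentation interpretation is appropriate.

Question 3. How should she calculate and describe the result?

She should correct the monomer bands for the proportions loaded, then calculate the sedimented fraction as pellet/(pellet + supernatant). Multiplying by the monomer input estimates the amount bound. She can report that the monomer co-sediments with mutant aggregates in this buffer, keeping her conclusion to the purified system she tested.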